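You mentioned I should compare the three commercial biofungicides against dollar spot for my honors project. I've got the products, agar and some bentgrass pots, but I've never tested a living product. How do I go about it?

Make a replicated pot trial your main experiment, using each product at its label rate. Agar tests are a useful extra, but they miss effects such as induced plant resistance.

1. Check that the products are alive. Plate tenfold dilutions on nutrient agar for Bacillus or potato dextrose agar (PDA) for fungi, and compare counts with the label. Store as directed and mix fresh each time in chlorine-free water.
2. Get a dollar spot isolate (Clarireedia) from your supervisor or a turf clinic. Grow it on PDA, then on moist, twice-autoclaved grain for about two weeks at room temperature. It doesn't normally produce spores, so the grain is your inoculum.
3. Try a few doses on spare pots, starting around three to ten grains each. Choose one giving moderate disease, because a severe challenge can overwhelm all three products.
4. Set up six treatments with about six pots each: the three products, pathogen plus water, an uninoculated control and a conventional dollar spot fungicide. Randomize within blocks, and keep nitrogen low and clipping height uniform.
5. Apply the products three to seven days before inoculating, then at label intervals, scaling rates to pot area. Use separate sprayers, treat away from other pots and disinfect scissors between treatments, since living products spread.
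6. Inoculate and hold at about 20 to 27 °C. Mist and cover the pots overnight to keep leaves wet, uncovering them by day.
7. Score percent diseased area twice weekly for three to four weeks, ideally blind and with photographs. Compare area under the disease progress curve by ANOVA, with pots as replicates, then repeat the trial.

For the agar comparison, place each organism about 4 cm from a pathogen plug on PDA and compare growth with pathogen-only plates. Include a non-antagonistic microbe, since even an inactive neighbor can slow growth, and ideally a second dollar spot isolate, since sensitivity varies. To tell killing from suppression, move pathogen plugs free of the antagonist to fresh PDA afterward and compare regrowth with control plugs, though a killer won't necessarily protect turf better.

If you have spare pots, add autoclaved products to see whether live cells matter, bearing in mind that some Bacillus antifungals survive heating.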